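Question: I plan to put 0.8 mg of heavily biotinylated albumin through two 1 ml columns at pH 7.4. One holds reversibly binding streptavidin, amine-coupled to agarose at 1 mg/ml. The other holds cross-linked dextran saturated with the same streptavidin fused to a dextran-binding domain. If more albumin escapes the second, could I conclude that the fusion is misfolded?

Best answer: You would be judging individual molecules from columns matched only by volume. A bed's uptake reflects how many binders it holds as well as how good they are, and an anchor can reduce their number, probably by occupying surface.

Here, saturated dextran carries about a third as much streptavidin as the agarose. Your load would overflow it, and you might discard a sound construct.

Expect amine coupling to bind about twice as much per ml despite being less efficient: roughly 15 nmol of tetramer holding one albumin each, against 5 nmol holding 1.5 each. That means about 1 mg against 0.5 mg. To judge your fusion, overload it for 30 minutes, subtract flow-through and washes from input, and divide moles bound by moles of immobilized tetramer. To choose a 1 ml column, rank by density multiplied by that ratio.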